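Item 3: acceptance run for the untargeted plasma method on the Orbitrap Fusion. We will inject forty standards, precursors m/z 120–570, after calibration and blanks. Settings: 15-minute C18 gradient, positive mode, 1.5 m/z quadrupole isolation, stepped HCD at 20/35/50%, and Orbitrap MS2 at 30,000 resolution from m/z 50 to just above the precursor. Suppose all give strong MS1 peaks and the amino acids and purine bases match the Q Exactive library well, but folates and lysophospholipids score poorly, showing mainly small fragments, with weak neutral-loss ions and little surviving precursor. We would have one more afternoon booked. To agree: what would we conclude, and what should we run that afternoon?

Strong MS1 peaks would make poor ionisation, column retention or wholesale degradation unlikely explanations. A 1.5 m/z isolation window is ordinary at these masses, and poor isolation efficiency would weaken all fragments together. Good matches for the small standards would also argue against a general calibration fault. The pattern points to how the larger ions are fragmented or how their products are collected.

Excess collision energy is the obvious reading. Normalised energies do not transfer exactly between instruments, and folates and lysophospholipids cleave readily. But the scan range can produce a similar appearance. Starting at m/z 50 also influences the RF settings used to trap and transfer ions, and conditions that hold very light ions confine heavy ones less well. Some labs see a resulting loss of heavy ions on the Fusion, while others do not. An amino acid at m/z 150 needs only a threefold range. A folate or lipid at 450 to 550 needs about tenfold, so its precursor and neutral-loss ions are the ones most at risk. MS1, acquired over its own range, could still look excellent.

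We would therefore suspect loss of heavy ions, without yet concluding that the energy was too high. Lowering the energy alone could mislead us, since producing more surviving precursor would partly conceal poor transmission while spoiling the matches that already work.

That afternoon, we should run the affected standards and a few successful ones with first masses of 50 and 120, each at the present energies and at 10/25/40%. We would compare absolute intensities and ratios of peaks above 120, since library scores would be affected by the truncated range. If heavy ions return with the higher first mass at unchanged energy, we make the first mass depend on precursor mass. If only lower energy restores the library pattern, we reduce it for the heavier precursors, and if both contribute, we adopt both.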